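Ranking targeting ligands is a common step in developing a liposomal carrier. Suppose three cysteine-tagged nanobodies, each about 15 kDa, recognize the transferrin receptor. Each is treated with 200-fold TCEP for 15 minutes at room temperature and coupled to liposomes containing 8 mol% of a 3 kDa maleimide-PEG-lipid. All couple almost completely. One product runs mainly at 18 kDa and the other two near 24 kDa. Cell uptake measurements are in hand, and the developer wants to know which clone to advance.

Uptake ranks the clones fairly only if they are attached comparably. The number of anchors is approximately the gain in mass divided by the mass of one PEG-lipid, which gives one for the 18 kDa product and three for the others. TCEP can open a nanobody's internal disulfide despite its burial, and clones differ in susceptibility. Identical treatment can therefore yield different products, and poor uptake might reflect altered folding or orientation.

The conjugates should be remade before ranking. Limit exposure to 200-fold TCEP to 5 minutes at room temperature or 15 minutes on ice, desalt at once, and use 4 mol% maleimide-PEG-lipid with 4 mol% methoxy-PEG-lipid. Examine quenched reactions by SDS-PAGE before dialysis, with free protein and the harsher preparation as references. Adjust each clone until most protein is coupled and most conjugate lies near 18 kDa.

Then repeat uptake at matched nanobody density, including receptor-negative cells and free-nanobody competition. A binding penalty from multiple anchors is plausible but unproven, so include the original batches to see whether the ranking changes.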